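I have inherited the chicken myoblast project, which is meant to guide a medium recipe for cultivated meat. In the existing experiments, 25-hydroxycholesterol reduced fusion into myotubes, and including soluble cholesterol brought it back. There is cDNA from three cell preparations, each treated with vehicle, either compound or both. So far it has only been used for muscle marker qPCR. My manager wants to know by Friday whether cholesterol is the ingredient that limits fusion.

Before recommending an ingredient, I need to know whether the fused cultures were still inhibited. Cholesterol can undo the oxysterol's repression of SREBP-2 targets, in which case the cells might have regained every product of the pathway. I can't assume either outcome in chicken cells, but the cDNA will tell me.

I'll run chicken LDLR, HMGCS1, FDFT1 and DHCR7 across all four treatments. For each, I'll subtract the reference Ct from the target Ct, calculate 2^(−ΔCt), and divide by that preparation's vehicle value.

The doubly treated sample decides my answer. If its transcripts remain down despite good fusion, the supplement probably bypassed the block. If they are back up, I can't separate cholesterol supply from renewed synthesis or neutralised oxysterol, and Friday's report will say only that cholesterol counteracted the treatment and fusion followed pathway expression.

In that event I'll propose titrating atorvastatin around 5 µM, with and without 250 µM mevalonate, as an independent test. I also want cellular cholesterol measured before anyone calls these cultures deficient.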